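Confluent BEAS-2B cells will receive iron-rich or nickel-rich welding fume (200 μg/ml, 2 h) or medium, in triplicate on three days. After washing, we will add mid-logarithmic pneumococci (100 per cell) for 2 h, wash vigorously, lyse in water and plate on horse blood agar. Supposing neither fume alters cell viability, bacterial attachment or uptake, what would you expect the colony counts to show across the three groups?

Let's follow the pneumococci from inoculum to colony. We add the same number to equally confluent monolayers, and for two hours they can divide, attach, enter cells or stay in suspension. Most free fume has already been washed away, although some will remain on or inside the cells. Could that residue feed or poison the bacteria? Iron might assist growth or react with the peroxide pneumococci make, and nickel can be toxic. But to shift counts appreciably, a washed, largely poorly soluble residue would have to change growth or survival substantially within a few generations at most. That seems unlikely in culture medium.

Next we wash vigorously, discarding the unattached bacteria. Could some stay behind on fume stuck to the plastic? A confluent, healthy monolayer leaves little plastic exposed, and we have supposed that attachment is unchanged, so this route should add little. With no antibiotic step, we keep both surface-bound and internalised bacteria.

Then we add water. The epithelial cells burst, while the bacterial wall protects the pneumococci during a brief exposure. We lose some to incomplete lysis or autolysis, and a chain gives just one colony, but those losses should be shared across groups. Released particles could gather several bacteria into one colony-forming unit or carry metal onto the plate. However, mixing and serial dilution work against clumping, and the trace of metal reaching protein-rich blood agar should be far too small to inhibit growth.

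We should therefore expect similar colony counts for iron-rich fume, nickel-rich fume and medium, with ordinary scatter and perhaps a shared shift from day to day. The counts will represent viable attached plus internalised pneumococci, and nothing in these steps is likely to create a substantial difference between the groups.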